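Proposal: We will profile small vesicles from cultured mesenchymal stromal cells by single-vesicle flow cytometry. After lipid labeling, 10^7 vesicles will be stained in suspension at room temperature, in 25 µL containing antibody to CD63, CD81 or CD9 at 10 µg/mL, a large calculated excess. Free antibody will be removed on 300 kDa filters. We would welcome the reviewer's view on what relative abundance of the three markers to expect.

Review: The plan takes a calculated surplus in a small volume as assurance of full labeling. Such arithmetic counts the molecules available, but does not show that they bind. When the shortfall differs between targets, a ranking partly reflects the staining conditions.

I cannot predict the true profile, but I suspect that CD63 will read too low, making these vesicles seem dominated by the other two markers. On melanoma vesicles at the same input and concentration, staining in 25 µL instead of 100 µL can cut the CD63 percentage about fourfold, leaving CD81 and CD9 unchanged. Twice the antibody may not correct it. The cause is unknown, so neither the size of the loss nor the marker affected can be assumed for stromal vesicles.

Please test each antibody in both volumes, at 2.5–20 µg/mL and with 2.5 × 10^6 to 10^7 vesicles, gating on concentration-matched isotypes. If the proposed reaction is adequate, its percentage should not rise with more antibody, more volume or fewer vesicles. Rank the markers only after each meets that test.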